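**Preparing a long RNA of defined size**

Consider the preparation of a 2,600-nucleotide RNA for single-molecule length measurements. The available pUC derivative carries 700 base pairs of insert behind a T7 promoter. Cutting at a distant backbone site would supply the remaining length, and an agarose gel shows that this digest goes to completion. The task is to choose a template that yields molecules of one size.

Backbone is unreliable as extra length. Although not annotated as a terminator, a pUC-type replication origin can halt about half of the T7 polymerases crossing it. Neither thorough cutting nor copying that region by PCR removes the cause.

Measure downstream from the transcription start to the beginning of the origin, and end the template within that distance. If the origin begins at 1,100 base pairs, this RNA requires at least 1,500 additional base pairs cloned ahead of it. An origin-free PCR product made with a promoter-bearing primer also serves. Verify that only one T7 promoter is present.

Examine a DNase-treated pilot reaction on a denaturing gel. This is necessary because added DNA may contain stops, the exact site in the origin is unresolved, and other orientations or conditions may behave differently. Divide band intensities by their lengths to obtain S (short) and F (full-length); the terminated fraction is S/(S + F). Where rebuilding is impossible, scale up and gel-purify the full-length product.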